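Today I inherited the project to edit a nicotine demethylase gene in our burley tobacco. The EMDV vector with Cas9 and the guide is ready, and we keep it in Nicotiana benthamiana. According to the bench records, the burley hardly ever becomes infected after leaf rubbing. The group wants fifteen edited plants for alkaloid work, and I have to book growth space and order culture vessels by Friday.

I need a graft to carry the vector in, and what matters most is that the burley goes underneath. I might have made it the scion so that it would draw virus in with the phloem flow, but tobacco rootstocks give roughly triple the editing, probably through wider infection. That rests on little evidence, and sequencing a few reversed grafts would tell me whether it holds here.

I will cleft-graft healthy N. benthamiana onto topped burley at six to eight weeks, preserving several burley leaves and buds. After seven days of healing, I will inoculate two scion leaves with fresh infected sap in the insect-proof room. About five weeks later, I should be able to sequence each homeolog from young, symptomatic burley side-shoot leaves and culture the best ones.

The vessel order has to allow for infected cells apparently regenerating badly. I will take indel reads over total reads and halve the result. If leaves come in at 50%, I expect about 25% edited plants, so fifteen means 60 regenerants. I will order for 80, then check edits and virus separately.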